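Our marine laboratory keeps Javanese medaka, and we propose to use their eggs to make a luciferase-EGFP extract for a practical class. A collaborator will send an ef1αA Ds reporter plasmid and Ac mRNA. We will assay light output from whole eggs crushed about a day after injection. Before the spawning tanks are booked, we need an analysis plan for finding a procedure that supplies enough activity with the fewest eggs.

Crushing an entire egg collects reporter from the yolk as well as the embryo, so the injection site that best labels the embryo may not give the most extractable activity. In Cab medaka, this plasmid and mRNA give over three times more activity per unit of protein through the yolk than through the customary cytoplasmic route, with slightly more deaths. That may not hold in our species, so we will treat lost yield from cytoplasmic injection as a risk to test.

Each of a few clutches will supply three groups: yolk, cytoplasm and uninjected. Injections will be made at the one-cell stage with equal volumes, starting within 2–4 nL, of a single solution holding 10 ng/µL plasmid and 100 ng/µL Ac mRNA. After one day at 28°C, we will lyse the fluorescent eggs and the controls whole.

Our endpoint will be total activity, less uninjected background, divided by all eggs injected, including those that die. We will not rank sites by how many eggs fluoresce, which can conceal a low yield. The class extract will be made at whichever site scores higher across clutches.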